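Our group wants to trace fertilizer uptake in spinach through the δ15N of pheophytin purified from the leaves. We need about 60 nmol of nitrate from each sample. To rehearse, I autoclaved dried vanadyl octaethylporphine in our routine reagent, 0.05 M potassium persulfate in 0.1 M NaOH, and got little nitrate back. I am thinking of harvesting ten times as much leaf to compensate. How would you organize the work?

Raise the sodium hydroxide to 0.5 M and repeat the rehearsal before harvesting more. Your persulfate produces enough acid to neutralize virtually all the base you supplied. That is the leading suspect, although the mechanism is not settled. Given ample hydroxide, your practice compound yields almost all its nitrogen as nitrate, despite being insoluble in water and receiving no ultraviolet treatment.

For 100 mL, weigh out 2.0 g of NaOH and 1.35 g of recrystallized persulfate. Evaporate 15 nmol of the standard in a combusted vial, add 1 mL, close firmly, and autoclave at 120°C for 55 minutes. After subtracting a procedural blank, you should find close to 60 nmol. A tenfold allowance would simply overshoot.

Treat the spinach pigment as a separate question, since success with a pure standard does not guarantee success with a leaf extract. Divide one extract into 15 nmol portions, irradiate half of them for six hours in a little dichloromethane, and then dry and digest them all. Keep irradiating your samples unless both nitrate recovery and δ15N match.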